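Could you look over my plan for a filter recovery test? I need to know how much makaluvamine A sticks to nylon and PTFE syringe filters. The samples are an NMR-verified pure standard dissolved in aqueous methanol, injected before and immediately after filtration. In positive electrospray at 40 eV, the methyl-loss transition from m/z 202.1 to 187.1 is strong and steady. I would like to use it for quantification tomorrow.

Pyrroloiminoquinones can lose •CH₃ whether or not they bear a methyl group, apparently because their core rearranges. That matters when the loss is used to infer N-methylation in an unknown. Your vials contain a single compound whose structure is already verified, so the transition only has to measure its amount.

Go ahead with 202.1 to 187.1. Prepare a calibration curve in the same solvent, include a filtered blank, and integrate at the standard's retention time. For each membrane, calculate percent recovery as 100 times the filtered concentration divided by the unfiltered concentration.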